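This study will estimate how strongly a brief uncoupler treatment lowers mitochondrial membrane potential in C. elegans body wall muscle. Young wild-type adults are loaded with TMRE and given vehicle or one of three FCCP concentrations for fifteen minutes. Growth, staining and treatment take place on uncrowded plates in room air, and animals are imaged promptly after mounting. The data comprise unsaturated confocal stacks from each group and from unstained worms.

The analysis will use ordinary mitochondrial TMRE intensity. That readout can be inflated after severe hypoxia, when the dye also stains protein aggregates. These animals have normal oxygen throughout, and such puncta are rare in normoxia, so no spot exclusion is planned.

We will subtract the unstained background, segment muscle mitochondria in focused slices with settings that retain dim regions, and calculate one intensity per worm from the entire mask. Values will be normalized to same-day vehicle controls and compared across concentrations, with lower fluorescence read as depolarization.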